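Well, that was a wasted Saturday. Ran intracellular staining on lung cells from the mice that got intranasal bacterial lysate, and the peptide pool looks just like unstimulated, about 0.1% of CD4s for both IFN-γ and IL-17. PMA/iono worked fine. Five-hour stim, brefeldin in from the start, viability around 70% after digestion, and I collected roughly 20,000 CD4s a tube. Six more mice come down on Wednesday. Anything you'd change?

My best bet is a response too small to see with 20,000 CD4s. Your background is only 20 events, so a real 0.05% would add just ten. On Wednesday, plate about two million cells per well, combine replicate wells, and collect at least 100,000 CD4s per condition, even if that means pooling pairs of mice.

Next I'd suspect poor presentation, which PMA/iono bypasses. Keep digestion to about 30 minutes, clean up over Percoll, and add labeled or congenic naive splenocytes at roughly 1:1. Use 2 µg/mL of each peptide with 1 to 2 µg/mL anti-CD28, and add brefeldin after an hour, though having it in from the start is usually fine for peptides. Gating on live CD44-high cells and plotting intracellular CD154 against each cytokine should cut the background.

The pool could also miss the epitopes, or the mice may be poorly primed. The most useful addition is therefore a lysate well, given several hours or overnight before brefeldin, with a naive mouse to control for innate activation. If lysate works and the pool doesn't, the peptides may be wrong, or their responders too rare in a response spread over many epitopes. If neither works, look at priming and timing, aiming for about seven to ten days after a boost.

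Take mediastinal nodes and spleen too. An overnight ELISpot handles rare responses better and gives you a second chance from the same mice. If that's flat too and these are predicted epitopes, immunize a later group with the peptides in adjuvant to expand rare cells. Recall separately with peptide and whole killed bacteria, against adjuvant-only mice, to see whether the epitopes are naturally processed.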